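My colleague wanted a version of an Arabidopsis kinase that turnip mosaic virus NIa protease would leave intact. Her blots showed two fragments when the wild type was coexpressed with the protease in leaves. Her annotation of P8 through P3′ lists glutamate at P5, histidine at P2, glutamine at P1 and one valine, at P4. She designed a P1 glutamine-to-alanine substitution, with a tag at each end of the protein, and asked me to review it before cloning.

A hasty review that demanded a second substitution would alter this kinase more than its sequence warrants. A P1 alanine mutant can remain cleavable when P5 is also valine. The probable reason is that the protease moves one residue upstream, using that valine as P4 and the introduced alanine as P1′. That arrangement calls for alanine at both P2 and P1.

Here P5 is glutamate. I slid the cut one and two residues each way in her mutant, looking for valine at P4 together with alanine, serine, glycine or threonine at P1′. Because the region's only valine is the original P4, none of the shifted registers qualifies. The P2 histidine does not change that conclusion.

Her single substitution is the right first choice, and I told her to clone it as designed. She will run the usual comparison of wild type and mutant against active and inactive protease, probing both tags. If the wild type yields fragments and the mutant yields none, she can report no detectable cleavage under those conditions.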